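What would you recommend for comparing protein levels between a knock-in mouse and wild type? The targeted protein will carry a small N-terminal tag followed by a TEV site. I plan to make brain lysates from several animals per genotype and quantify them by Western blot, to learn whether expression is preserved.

Remove the tag before quantifying. On GluA2, one such tag makes a normal amount of protein look depleted, and cleavage brings the signal back. The reason is unclear, and the effect isn't established for other proteins, so test yours. Incubate lysates of both genotypes with TEV or vehicle before adding SDS or heating. Check that cutting is complete, and run everything on one blot, probing for the part that remains. Measure the full band region relative to loading, and judge expression by comparing the two genotypes after cleavage.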